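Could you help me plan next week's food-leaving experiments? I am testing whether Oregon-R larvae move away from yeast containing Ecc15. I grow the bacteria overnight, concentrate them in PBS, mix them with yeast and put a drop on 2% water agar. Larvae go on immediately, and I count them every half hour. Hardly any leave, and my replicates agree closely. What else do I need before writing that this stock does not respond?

You need to repeat the test on nutrient agar. Even responsive larvae stay on water agar, probably because stationary-phase Ecc15 makes its aversive cue only after receiving nutrients that the yeast paste fails to supply. Your replicates could agree simply because they all lack the cue.

**Prepare the plates.** Use 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. Keep some water agar for a side-by-side comparison.

**Prepare the food.** Combine 100 µL of suspension at OD600 200 with 0.5 g of yeast. Give each 100 µL drop 30 minutes on its plate at room temperature. That interval works, although the minimum is unknown.

**Run the test.** Add 40 or more rinsed second instars, keep them dark, and score the fraction off the food for at least 2.5 hours. Use triplicate plates on three independent occasions.

**Read the outcome.** Larvae should stay on clean yeast, heat-killed Ecc15 and equally dense harmless E. coli, all on nutrient agar. Suspect your stock only if it also stays on live Ecc15 there while another stock leaves.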